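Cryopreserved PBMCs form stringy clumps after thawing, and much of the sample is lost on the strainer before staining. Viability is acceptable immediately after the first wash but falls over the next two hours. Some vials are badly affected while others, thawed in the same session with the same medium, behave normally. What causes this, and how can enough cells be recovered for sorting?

The likeliest cause is DNA released by dying cells, which traps live ones in sticky strands. Differences between vials usually reflect granulocyte contamination, often from blood that waited before processing, or damage during freezing or storage. Injured cells can exclude dye at first and die later, explaining the falling viability.

For the next thaw:

- Thaw quickly at 37°C and dilute gradually into 10 mL of warm RPMI with 10% FBS and DNase I at 50 to 100 µg/mL.
- Spin at 300 g for 10 minutes, then incubate in fresh DNase medium for 15 minutes at room temperature.
- Keep DNase and 2 to 5 mM magnesium chloride in calcium-containing staining and sort buffers. Omit EDTA, which blocks the enzyme.
- Stain promptly with a viability dye in the panel, keep cells cold at about 5 million per mL, and filter just before sorting.

If strands appear, digest them before straining, since they hold recoverable cells. Their dispersal also confirms the cause.

To trace the source, compare processing records and stain good and bad samples for CD15 or CD66b. If granulocytes are abundant, deplete them with CD15 beads after DNase treatment. Otherwise, suspect freezing or storage. For persistently poor samples, thaw an extra vial and handle that donor separately, immediately before sorting.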